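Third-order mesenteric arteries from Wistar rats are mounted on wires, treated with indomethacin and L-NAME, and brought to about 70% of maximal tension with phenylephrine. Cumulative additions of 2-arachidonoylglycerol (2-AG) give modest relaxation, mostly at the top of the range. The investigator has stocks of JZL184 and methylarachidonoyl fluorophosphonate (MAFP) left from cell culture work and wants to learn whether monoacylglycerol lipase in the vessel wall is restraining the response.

Incubate the arteries with 300 nM JZL184 or 30 nM MAFP for 40 minutes. Above these concentrations, either drug may relax the vessel itself, so the 1–10 µM customary in cell culture can imitate potentiation. Low concentrations are enough to enhance the response because both drugs bind covalently and inhibition builds with time.

The ceiling rests on thin evidence, so first follow contracted segments with inhibitor alone or vehicle for the length of a full curve. Reduce the concentration if the inhibitor lowers tone. Extra phenylephrine would only conceal the effect.

Then add 2-AG from 1 nM to 10 µM and calculate:

Relaxation (%) = 100 × (contracted tension − current tension)/(contracted tension − baseline tension).

Compare pEC50 values if the curves plateau, and areas under the curves otherwise. Look for enhancement with both drugs, since MAFP also blocks other hydrolases, and for an unchanged response to anandamide. Capsazepine at 3 µM should nearly abolish the 2-AG response. If nothing is enhanced, lengthen the incubation or verify enzyme inhibition before using more drug.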